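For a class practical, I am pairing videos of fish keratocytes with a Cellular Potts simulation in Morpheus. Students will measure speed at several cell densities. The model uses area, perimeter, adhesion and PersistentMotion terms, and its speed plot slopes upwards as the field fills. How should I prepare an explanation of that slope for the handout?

Test the slope before explaining it. Propelled Potts cells can come apart and leak through their neighbours despite area and perimeter penalties, exaggerating speed in packed fields. Colour cells individually and count their separate pieces at each density, allowing for wraparound edges. Then run every density again, adding only ConnectivityConstraint, and make sure an isolated keratocyte still moves sensibly. The slope may now point downwards. If the rise disappears once cells hold together, present it as an artefact. Look for a collective mechanism only if unbroken cells still speed up.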